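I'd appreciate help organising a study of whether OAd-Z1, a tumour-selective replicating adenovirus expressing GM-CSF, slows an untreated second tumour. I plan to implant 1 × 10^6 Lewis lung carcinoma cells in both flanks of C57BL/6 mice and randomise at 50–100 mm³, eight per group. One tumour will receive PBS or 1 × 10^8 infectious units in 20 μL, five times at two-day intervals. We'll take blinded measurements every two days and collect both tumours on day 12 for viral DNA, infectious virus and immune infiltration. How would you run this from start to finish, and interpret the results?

Run it as planned, with growth of the uninjected tumour as the primary endpoint. Slower growth than in PBS controls would show a distant effect of local treatment.

With animal and biosafety approvals in place, implant both flanks, randomise by tumour volume and assign the injected side in advance. Dose on days 0, 2, 4, 6 and 8. Record weight and blinded volumes (length × width²/2) every two days, with humane limits on combined burden and ulceration, since these tumours grow quickly. On day 12, remove the uninjected tumour first with clean instruments. Weigh each tumour and divide it for qPCR, infectious titre and flow cytometry. Compare log-volume growth curves with a mixed model, analysing each side separately with eight mice per group.

Could leaked virus explain a distant response? Some will enter the blood, but the liver clears most circulating adenovirus within minutes, and human adenovirus replicates poorly in mouse cells. The second tumour should therefore receive a tiny fraction of the dose with little chance of amplifying it, and your viral assays check this directly. Systemic innate activation could contribute, but that would be part of how the treatment works, and the tumour would still have been slowed.

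If both tumours slow, and the distant one has more CD8 T cells but little or no virus, the result supports an immune-mediated distant effect. Trace DNA without infectious virus would not overturn that, whereas substantial infectious virus would point to direct spread as well. If only the injected tumour slows, you have local activity without a detectable distant benefit on this schedule. Calling the response tumour-specific or T-cell-dependent would be a further claim, for a later antigen-recall or depletion experiment.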